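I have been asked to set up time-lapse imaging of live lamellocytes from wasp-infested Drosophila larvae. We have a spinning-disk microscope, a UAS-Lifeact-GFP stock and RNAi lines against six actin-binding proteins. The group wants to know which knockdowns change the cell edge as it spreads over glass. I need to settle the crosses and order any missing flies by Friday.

My instinct is atilla-Gal4, but it starts during differentiation, and I could end up filming cells that still contain the protein. I'll order Tep4-Gal4 (Bloomington 76750). Despite its progenitor label, it is more active in lamellocytes than atilla-Gal4 is. Depletion is only established for Frl and WAVE, so I'll stain a parallel dish, expecting my target to fade in lamellocytes and remain in plasmatocytes.

I also need movies with a dependable defect. WAVE or Arp2/3 RNAi would give ordinary-looking lamellocytes, so I'll include frl, Rac2 or Cdc42 RNAi and watch for star shapes.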